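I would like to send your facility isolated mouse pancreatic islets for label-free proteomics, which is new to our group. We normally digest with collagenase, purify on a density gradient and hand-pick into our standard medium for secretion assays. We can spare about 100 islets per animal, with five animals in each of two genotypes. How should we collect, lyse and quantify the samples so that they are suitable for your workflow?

One hundred islets per mouse is ample, typically giving roughly 20 to 50 µg protein. Keep each animal separate. The main risk is serum or BSA from your medium, which can swamp islet peptides.

1. Hand-pick similarly sized islets twice to remove acinar tissue. Keep recovery times consistent and process both genotypes on each isolation day.
2. Wash three times in 1 mL cold, protein-free PBS, spinning at about 200 g for one minute. Use low-binding tubes and tips, since islets become sticky without albumin, and change tubes for the last wash.
3. Remove the liquid, snap-freeze and store at −80°C. We suggest sending these pellets on dry ice so that all ten can be lysed together.
4. If you prefer to lyse them, confirm the buffer with us first. A usual choice is 30 to 50 µL of 2% SDS in 50 mM TEAB, with five minutes at 95°C followed by sonication. This requires cleanup, such as SP3. Avoid Triton and NP-40.
5. Quantify a diluted aliquot by micro BCA with buffer-matched standards before adding reducing agent. Aim to submit at least 10 µg.

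Please include genotypes, islet counts and isolation dates. A spare pellet sent ahead would let us check yield and albumin carryover before you commit the study animals.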